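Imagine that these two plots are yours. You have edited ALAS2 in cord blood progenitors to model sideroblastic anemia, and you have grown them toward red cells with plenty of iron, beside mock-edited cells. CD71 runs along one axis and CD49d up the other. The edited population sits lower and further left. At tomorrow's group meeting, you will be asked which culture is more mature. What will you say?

Erythroblasts short of heme and laden with iron can turn down both markers while staying immature. Your two axes may therefore share one error. We know this from very few models, so go to the microscope. Stage May-Grünwald-Giemsa cytospins blind, by size and nuclear condensation, and take your answer from them. Next, bypass the enzyme with 1 mM 5-aminolevulinic acid during differentiation. If heme and mature forms return, that supports a heme-dependent lag. For later comparisons, leave the sorter alone and harvest controls sooner, when they look no more mature than your edited cells.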